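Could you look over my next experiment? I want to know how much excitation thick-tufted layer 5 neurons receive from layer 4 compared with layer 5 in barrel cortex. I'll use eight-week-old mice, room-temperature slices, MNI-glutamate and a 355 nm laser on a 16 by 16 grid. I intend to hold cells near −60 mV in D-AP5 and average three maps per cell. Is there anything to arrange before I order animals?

Order PV-Cre mice, so that you can map each neuron with and without its parvalbumin (PV) neighbors silenced. Your flashes will recruit these interneurons, and a conventional map will miss around a third of the layer 4 input detectable with them silenced. Since the effect varies by layer, it can skew your comparison. They probably keep nearby excitatory cells from firing, though that explanation is unproven.

Inject Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing and make sure expression spans the grid. On alternate trials, illuminate the whole field at 593 nm, starting 7 ms before the flash and ending 60 ms after it. Raise the intensity until labeled PV cells no longer spike to uncaging. Don't use bath gabazine instead, as it risks epileptiform activity.

Your holding potential and D-AP5 are workable. Sum excitatory events starting 3–25 ms after the flash, subtract the expected spontaneous contribution, and confirm that their rate settles within about 10 ms.

The larger map is not necessarily the truer wiring diagram, so present your layer comparison under both conditions.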